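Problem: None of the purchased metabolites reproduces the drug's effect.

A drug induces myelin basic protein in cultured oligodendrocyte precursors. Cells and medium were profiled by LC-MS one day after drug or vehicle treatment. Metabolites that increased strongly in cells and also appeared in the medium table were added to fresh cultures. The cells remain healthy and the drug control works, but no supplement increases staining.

Likely cause: The shortlist may favor drug responses irrelevant to maturation. Both selection rules can also discard a secreted signal, which may decline in cells while staying too dilute for automatic detection in medium.

Remedy: Restore all significant cellular decreases to the list. Find a related drug that reaches its target but fails to induce myelin basic protein, and remeasure the candidates with both drugs and vehicle side by side. Apply ANOVA with Tukey's test. Give priority to metabolites that separate the active drug from both controls, with the inactive drug resembling vehicle. Move shared changes to the end, however striking they look.

Reopen the raw medium files and integrate at each candidate's mass and retention time with the threshold off. Advance anything that increases there, but delete nothing for being undetectable. Repeat the assay with dose series of the exact leading molecules, monitoring viability, since even a near relative may be inactive.

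Caution: Support for this remedy is slim, and falling levels can simply mean less synthesis. Check production by isotope tracing and exclude membrane leakage before concluding that anything is secreted.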